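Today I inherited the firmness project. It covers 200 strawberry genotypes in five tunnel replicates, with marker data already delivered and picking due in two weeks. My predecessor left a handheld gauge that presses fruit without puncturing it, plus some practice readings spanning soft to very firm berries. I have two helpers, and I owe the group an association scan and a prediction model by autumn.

The gauge's decimals are tempting, but I need differences that are inherited. Trained fingers can pick up considerably more of those when skin and flesh are judged separately. Perhaps pressing a whole berry muddles tissues, size and turgor, though that remains a guess.

So we three will practice together until our nine-point scales agree, using a thumb rub for skin strength and a soft squeeze for flesh firmness. Those become my main traits. We need three ripe primary or secondary berries per plot, scored the day they are picked. The gauge goes first, before we bruise anything.

I must log who scored and when, so I can fit each trait with fixed genotype and random assessor and date. Likelihood ratio tests will settle those random terms and block. Then I will map replication-weighted adjusted means.

Could our gauge be good enough? The evidence is thin, so I will compare heritabilities and prediction of withheld genotypes over about 100 random 80:20 splits. Until it ties or wins on both, we keep scoring by hand.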